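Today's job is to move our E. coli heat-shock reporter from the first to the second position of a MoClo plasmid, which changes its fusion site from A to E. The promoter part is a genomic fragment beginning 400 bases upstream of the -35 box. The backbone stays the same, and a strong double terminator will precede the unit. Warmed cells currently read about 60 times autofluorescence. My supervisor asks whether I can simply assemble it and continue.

RNA polymerase contacts the few dozen bases upstream of the -35 box, so a four-base scar there can change a minimal promoter's output tenfold or more. That would call for keeping the junction or screening random spacers. My fragment, however, brings 400 bases of its own upstream DNA. The scar changes far outside that contact region, and everything polymerase binds at this promoter travels with the part. I have no reason to build a spacer library. I will assemble it normally, sequence it, and run the usual warmed and unwarmed controls.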